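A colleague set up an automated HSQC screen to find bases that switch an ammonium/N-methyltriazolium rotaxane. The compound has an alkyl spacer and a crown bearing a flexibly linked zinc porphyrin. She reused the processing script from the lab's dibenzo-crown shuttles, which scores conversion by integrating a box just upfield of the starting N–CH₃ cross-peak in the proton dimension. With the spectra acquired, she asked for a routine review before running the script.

A quick run would score effective bases as failures, because the box is on the wrong side of the starting peak. With this crown, the deprotonated methyl should appear roughly 0.6 ppm downfield in the proton dimension.

The script assumes that the crown's arrival is the only change in shielding. Here the protonated dication is probably folded, with the porphyrin face already near the free triazolium. Ring movement loosens that arrangement and removes more shielding than it supplies. HSQC reports the same proton shifts as a one-dimensional spectrum, so the reversal carries over.

She should center a generous box at +0.6 ppm and assign the peak by hand in one fully deprotonated sample. She should verify switching from the triazolium C–H near +1.5 ppm, its neighboring methylene near +0.7 ppm, and the ammonium's methylenes near −1.2 ppm, all relative to their starting positions.

The exact displacement is uncertain, and folding is inferred chiefly from computation. Adding a matching porphyrin-free shuttle to the queue would test whether the pendant causes the reversal.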